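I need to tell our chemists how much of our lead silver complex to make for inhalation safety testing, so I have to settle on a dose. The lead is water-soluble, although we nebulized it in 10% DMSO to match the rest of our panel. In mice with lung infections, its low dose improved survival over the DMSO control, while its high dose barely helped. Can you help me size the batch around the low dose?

Hold the order until you have tested the lead in water. DMSO appears to interact with dose, and it can cost a soluble silver complex most or all of its high-dose protection. You may therefore be choosing the weaker dose. Your control contained no silver, so subtracting it cannot remove that interaction.

Run both doses in sterile water with an infected water sham. Concurrently, run a DMSO sham and both doses in 10% DMSO as a bridge to your screen. If you can afford only one bridging dose, choose the high one.

Subtract the appropriate sham survival from each treated group. At each dose, subtract the water benefit from the DMSO benefit and attach a confidence interval. Also test a dose-by-vehicle term in a survival model, although a nonsignificant result with few mice settles little.

This explanation rests on sparse evidence, and the compound itself could be toxic, so check airway cell viability in both vehicles. Then choose the dose from the water arms and order the amount per load times the number of loads, plus handling losses.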